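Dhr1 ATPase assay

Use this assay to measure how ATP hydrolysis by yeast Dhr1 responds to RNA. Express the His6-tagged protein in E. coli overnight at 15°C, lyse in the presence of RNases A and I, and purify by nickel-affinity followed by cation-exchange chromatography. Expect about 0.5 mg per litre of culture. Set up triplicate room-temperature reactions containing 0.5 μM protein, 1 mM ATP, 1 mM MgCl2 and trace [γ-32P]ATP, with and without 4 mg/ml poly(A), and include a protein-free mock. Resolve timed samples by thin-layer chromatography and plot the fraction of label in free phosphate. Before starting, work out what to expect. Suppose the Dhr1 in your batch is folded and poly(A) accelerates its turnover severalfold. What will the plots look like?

The label reports cleavage of the terminal phosphate by any enzyme, so a copurifying bacterial ATPase deserves consideration, especially with a modest yield. At 1% of the protein, a contaminant would need roughly a hundred times Dhr1's specific activity to match its signal, and it would have to survive two different columns. That could raise the basal rate, but imitating the stimulation also requires a response to poly(A). Rho strongly prefers C-rich RNA, and DbpA needs a specific ribosomal hairpin. With Dhr1 folded and responsive, contamination is unlikely to dominate, and an identically purified Walker B mutant would confirm the attribution.

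The lysis RNases could also carry over, particularly the basic RNase A during cation exchange. However, the nickel step removes most of both enzymes, and RNase A cuts poly(A) poorly. RNase I does cut it, but 4 mg/ml is roughly 12 mM nucleotide, over 20,000 nucleotides per Dhr1. Traces would have to reduce nearly all of it to very short fragments to abolish stimulation.

That much poly(A) also competes for the 1 mM magnesium. ATP binds magnesium considerably more tightly than a backbone phosphate does, so MgATP should remain at roughly several hundred micromolar under ordinary salt conditions. This could trim the stimulated rate, but is unlikely to erase a severalfold effect.

The plots should therefore show a nearly flat mock at the tracer's starting phosphate background, a shallow rise with Dhr1 alone, and a severalfold steeper rise with poly(A). There are 2,000 ATP molecules per enzyme, so illustrative turnovers of 2 and 10 per minute would release 3% and 15% of the label in 30 minutes. The curves will be approximately linear at first, with the poly(A) curve bending sooner as ADP accumulates. Slopes should be compared below about 10–15% conversion, after subtracting the mock.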